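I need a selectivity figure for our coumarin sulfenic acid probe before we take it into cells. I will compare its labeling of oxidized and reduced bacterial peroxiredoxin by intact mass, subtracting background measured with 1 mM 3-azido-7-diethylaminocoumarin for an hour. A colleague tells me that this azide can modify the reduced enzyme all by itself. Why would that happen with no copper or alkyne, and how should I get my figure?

Your colleague is right. Under such conditions, azidocoumarin gives a reduced bacterial peroxiredoxin two new masses, assigned as dye addition minus N₂ and as sulfur loss.

The cause is less settled. Most likely the free thiol attacks the azide, expelling nitrogen and forming a sulfenamide, but light activation would fit the mass too. The lighter species could be adduct breaking apart in the spectrometer, or it could form in solution.

Whatever the route, the azide's signal is no measure of dye background. Because the oxidized enzyme appears to be spared, subtraction could selectively erase labeling of the reduced form and flatter your probe.

Run both redox forms with probe, with the corresponding aminocoumarin, and with vehicle, under identical conditions. Desalt and measure them, then divide the probe-labeled fraction of oxidized enzyme by that of reduced enzyme. Wherever azide is present, including as leftover precursor in the probe, search at +230.27 Da and −32.06 Da, distinguishing the latter from dehydroalanine at −34.08 Da.

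Drop the azide subtraction, and report the ratio with the aminocoumarin control beside it.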